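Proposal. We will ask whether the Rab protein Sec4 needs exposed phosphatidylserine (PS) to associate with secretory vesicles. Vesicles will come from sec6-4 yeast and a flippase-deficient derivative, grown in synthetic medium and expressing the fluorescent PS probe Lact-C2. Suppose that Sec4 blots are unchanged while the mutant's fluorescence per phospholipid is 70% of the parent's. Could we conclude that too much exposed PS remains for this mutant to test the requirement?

Review. That inference converts an entire reading into a single quantity, which is inflated whenever something else shares the reading. Chemists meet this with Prussian Blue nanoparticles, whose fading in buffer overstates their breakdown because some of it is a reversible pH effect. Your 70% may likewise be only partly PS, and you could discard the very mutant that answers your question.

Vesicles lacking PS altogether still give a Lact-C2 signal, of unknown origin. It is lower after growth in rich medium, but can approach two-thirds of the parent's in synthetic medium, though that estimate is loose. Your supposed result could then mean that Sec4 stays bound with only about 10% of normal exposure.

Please include probe-expressing sec6-4 cho1Δ cells, which cannot synthesise PS, in every experiment, using the same medium and 1 mM ethanolamine throughout. Express mutant and cho1Δ signals as fractions of the parent's, r and b, and report (r − b)/(1 − b). If the two controls separate and the mutant matches cho1Δ, write "no detectable exposed PS".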